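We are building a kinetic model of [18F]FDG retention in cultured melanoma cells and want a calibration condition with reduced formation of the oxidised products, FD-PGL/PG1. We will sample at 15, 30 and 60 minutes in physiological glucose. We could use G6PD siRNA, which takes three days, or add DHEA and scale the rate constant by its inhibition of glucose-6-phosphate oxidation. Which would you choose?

Best answer: The second route imports a number from one substrate into the equations for another. Percentage inhibition needn't survive that move, since a drug's effect may depend on what the enzyme is processing, and neighbouring steps may shift too. You could force FDG oxidation downwards in the model while its products accumulate in the dish, distorting the other fitted constants.

Indeed, DHEA and G6PDi-1 can elevate both FD-PGL/PG1 and uptake, for reasons still open. G6PD knockdown can lower the metabolite substantially, with little change after knockdown of the other candidate, H6PD.

Choose siRNA, but verify it, because results differ across laboratories. Silence each enzyme separately, blot both at roughly 72 hours, and calibrate only on a measured fall in peak fraction multiplied by uptake per cell. Give DHEA no assumed rate until you have tested it on FDG-6-phosphate and in labelled cells.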